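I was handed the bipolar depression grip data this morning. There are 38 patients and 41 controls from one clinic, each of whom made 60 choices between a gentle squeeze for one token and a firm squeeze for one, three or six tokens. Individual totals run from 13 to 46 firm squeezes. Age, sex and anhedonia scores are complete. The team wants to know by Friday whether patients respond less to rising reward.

What could make a pooled comparison misleading? With this task I would worry about people who pick the firm squeeze every time. They can be roughly three times as frequent among patients, lifting the low-reward average and masking a high-reward shortfall in everyone else. Random effects may not absorb them, so I would count them by group and fit with and without them. Labs differ on whether that imbalance appears, which is why each dataset needs its own look.

Here the totals settle it. The highest is 46 of 60 and the lowest is 13, so nobody always chose firm and nobody always chose gentle. An exclusion analysis would remove no one.

I'll fit the ordinary mixed logistic regression to all 79 people, with group, reward, their interaction, age and sex, plus participant intercepts and reward slopes. I'll report group contrasts with confidence intervals at each token level and for six tokens minus one, then examine the association with anhedonia. The range of totals gets one sentence in the methods.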